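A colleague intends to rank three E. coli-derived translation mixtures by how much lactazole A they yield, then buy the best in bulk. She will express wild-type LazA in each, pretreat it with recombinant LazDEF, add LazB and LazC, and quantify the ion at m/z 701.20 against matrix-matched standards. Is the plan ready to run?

The pretreatment would undermine her ranking. It leads to Ser10-lactazole, which misses one dehydration and appears at m/z 710.20, outside her measurement. Postponing LazC until last mainly produces an overdehydrated macrocycle at 692.20 instead. Starting all five Laz enzymes together, supported by Streptomyces tRNA-Glu and glutamyl-tRNA synthetase, gives the native compound with these side products under 1%. She should mature every sample that way, for roughly 16 hours at 25 °C, and confirm that both neighboring signals are negligible before choosing a supplier.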